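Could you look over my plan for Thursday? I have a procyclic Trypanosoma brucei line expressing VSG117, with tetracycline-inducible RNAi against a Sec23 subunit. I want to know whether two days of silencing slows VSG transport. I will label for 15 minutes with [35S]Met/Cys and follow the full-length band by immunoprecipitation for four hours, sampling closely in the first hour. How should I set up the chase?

Most people would simply dilute tenfold into complete medium. In some lines like yours, however, labeling continues for up to 30 minutes afterward, hiding early loss and making transport look slow. Have cycloheximide already in the warm chase medium, for induced and uninduced cells alike.

The evidence covers few lines, so pilot yours with and without drug at 0, 5, 10, 20 and 30 minutes, summing full-length and released VSG. Try 10–100 µg/mL final and keep the lowest dose that stops the sum rising. If dilution alone holds it flat, omit the drug.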